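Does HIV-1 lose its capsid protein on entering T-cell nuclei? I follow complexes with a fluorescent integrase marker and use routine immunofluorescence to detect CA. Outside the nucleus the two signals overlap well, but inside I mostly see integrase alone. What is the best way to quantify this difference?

Most people would first try a polyclonal antibody, but nuclear capsids wear a CPSF6 coat that blocks those too. Displacing it with PF74 works in HeLa-derived cells, as does methanol alone. In SupT1 and activated primary CD4+ T cells, you must combine them, or hidden CA will look like lost CA.

Incubate live cells with 15 µM PF74 for 2 hours at 37°C after nuclear entry. Settle them on coated glass in the drug, fix with 4% formaldehyde for 15 minutes, wash, and apply ice-cold methanol for 10 minutes. Wash with PBS, block and stain. Define three-dimensional spots by integrase and normalize their mean CA signal to glass-bound virions in an identically stained DMSO control.

Other cells, including macrophages, may behave differently. Whatever you use, test neither, either and both treatments, and confirm that your marker tolerates methanol.

Keep the pulse as short as proves effective, and compare spots per nucleus with DMSO, because labs disagree about spot disappearance. PF74 can break capsids open, expose DNA and shift complexes out of speckles, so study those properties without it. Bright staining does not demonstrate intact capsids.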